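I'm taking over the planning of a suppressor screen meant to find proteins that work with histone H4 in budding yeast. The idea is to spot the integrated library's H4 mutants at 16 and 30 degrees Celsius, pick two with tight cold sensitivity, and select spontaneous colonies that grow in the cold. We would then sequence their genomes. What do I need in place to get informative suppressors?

Above all, I need parents whose cold sensitivity comes from H4. Otherwise I could spend months finding suppressors of something else in the stock. Some histone library mutants lose drug sensitivities when their alleles are carried on plasmids in a new host, and others grow more poorly. I can't assume cold behaves likewise, but that is enough to make me test the parents. A quick plasmid version won't arbitrate, because it has not been shown to be any more reliable than the library.

So I'll take a confirmed haploid with a marked deletion of HHT2-HHF2 and integrate each candidate there under another marker, with wild-type H4 going into a sister strain. Once marker replacement and junction PCR look right, I'll cross in the HHT1-HHF1 deletion. Several separately derived, sequenced integrants will go onto plates at both temperatures beside the sister strain. The warm plate matters too, since a rebuilt mutant may grow slowly where its library counterpart didn't.

I'll begin selections with the two alleles whose cold sensitivity is tightest among those that reproduce and cosegregate in tetrads.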